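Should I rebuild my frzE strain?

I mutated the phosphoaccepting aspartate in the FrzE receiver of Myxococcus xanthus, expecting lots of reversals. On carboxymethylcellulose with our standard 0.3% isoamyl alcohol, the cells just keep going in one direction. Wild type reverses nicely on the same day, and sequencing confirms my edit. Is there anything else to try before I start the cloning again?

Your 0.3% is about twice the dose at which wild type typically plateaus. Receiver mutants have lost a brake, so they reverse more than wild type with little stimulus but nearly stop with this much, probably from over-signaling. A rebuilt strain would likely do the same.

Run both strains and a kinase null from zero to 0.3%, with close spacing around 0.075%, and find where your mutant falls below wild type. Then delete the amplifier gene frzZ in your mutant and retest at 0.3%. Recovered reversals support excess signal, whereas insufficient signal predicts no rescue.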